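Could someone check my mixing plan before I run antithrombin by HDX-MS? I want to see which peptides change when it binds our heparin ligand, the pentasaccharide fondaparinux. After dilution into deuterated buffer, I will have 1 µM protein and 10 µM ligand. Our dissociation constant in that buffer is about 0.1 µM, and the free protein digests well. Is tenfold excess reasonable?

Keep the tenfold excess and run it. With about 9 µM free ligand, occupancy is 9/(9 + 0.1), or roughly 99%.

Starting at five proteins per chain is a precaution for full-length heparin, which can gather several proteins, causing widespread protection and peptide loss. Even there, findings differ among labs and need a pilot. Fondaparinux has just five sugars and binds a single antithrombin, so that crowding mechanism is absent. Limiting it would merely leave most protein unbound. Compare free and saturated samples over your normal time course, checking coverage and isotope envelopes as usual.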